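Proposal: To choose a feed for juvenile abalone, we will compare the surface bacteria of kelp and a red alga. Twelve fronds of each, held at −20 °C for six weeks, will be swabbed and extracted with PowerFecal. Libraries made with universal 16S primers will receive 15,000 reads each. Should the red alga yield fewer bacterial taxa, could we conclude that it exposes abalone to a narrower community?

Review: Both the organisms being counted and the tissue beneath them can contribute to one fixed allowance of reads. In any such design, material dislodged from the background displaces the target, and rare members vanish first.

Here the background is chloroplast DNA, probably freed as the swab injures algal cells. If the red alga contributes more, it will be surveyed less deeply and may be wrongly judged species-poor.

Please replace swabbing with a wash, which can lower chloroplast reads from frozen fronds too. Use sterile phosphate-buffered saline containing 1% BFR Peroxyvir, a detergent–enzyme mix, for two hours at 25 °C and 180 rpm. Remove debris at 300 × g for 15 minutes and collect bacteria from the supernatant at 10,000 × g for 10 minutes. PowerFecal's bead-beating may also raise carryover, so pilot GeneJET and QIAamp Fast DNA Stool and adopt one throughout, valuing uninhibited amplification from kelp above yield. Even washed red algae can give 40% chloroplast reads, so budget 25,000 total to retain 15,000, and compare richness at equal bacterial depth.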